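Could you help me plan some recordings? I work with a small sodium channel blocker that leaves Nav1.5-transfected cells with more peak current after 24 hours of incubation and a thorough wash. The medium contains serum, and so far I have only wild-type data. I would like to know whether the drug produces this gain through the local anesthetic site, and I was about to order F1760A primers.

Order Y1767A primers first, and treat F1760A as a second construct. A drug can rely on different residues for immediate block and for slow enhancement. Mexiletine does: its enhancement needs Y1767 yet tolerates F1760A. An unchanged response in your planned mutant would therefore not exclude the site.

That precedent is narrow, so inspect several well-resolved channel structures for your compound, considering side-chain orientation, fenestrations and its neutral form.

Next, prepare paired drug and vehicle dishes from every transfection, always including wild type. Keep your incubation and wash, and estimate free drug by multiplying the total by its unbound fraction in your medium. Patch with about 15 mM sodium outside, and confirm that holding near −140 mV makes each construct fully available.

Divide treated by vehicle current density for each construct. Look for a wild-type increase that collapses in Y1767A, tested as a construct-by-treatment interaction with cells nested within transfections. Size the experiment from your pilot scatter.

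Finally, assess surface expression and gating. A lost response suggests a binding requirement, although a structurally altered channel could behave similarly.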